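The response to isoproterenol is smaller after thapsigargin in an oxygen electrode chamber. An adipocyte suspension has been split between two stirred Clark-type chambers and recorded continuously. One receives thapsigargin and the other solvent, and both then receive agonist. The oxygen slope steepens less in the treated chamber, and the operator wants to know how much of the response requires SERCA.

Thapsigargin may have accelerated resting respiration, leaving a smaller step up to an unchanged peak. Read three consumption rates from each trace: before the drug (B), after the drug (D), and at the agonist peak (P). Calculate the sensitive fraction as 1 − (P − B)drug / (P − B)solvent. Infer dependence only if P − B falls in viable cells, since a smaller P − D alone reflects the shifted baseline. Do not subtract a drug-only chamber, which recreates the error. If B was not recorded, repeat the run.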